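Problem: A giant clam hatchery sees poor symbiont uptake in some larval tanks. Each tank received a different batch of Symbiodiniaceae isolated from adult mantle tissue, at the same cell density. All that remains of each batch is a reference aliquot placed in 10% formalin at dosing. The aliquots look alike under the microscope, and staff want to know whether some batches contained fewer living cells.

Possible cause: Some batches may have held dead cells that kept their shape, which an unstained inspection would miss.

Remedy: Test the reference aliquots with trypan blue. Although formalin has since killed everything, Symbiodiniaceae that were living when fixed are reported to resist brief staining, while those that died earlier admit the dye.

Break up clumps, containing the fumes, and add 40 µL of 0.4% trypan blue to 60 µL of suspension. After five minutes, tally golden-brown and blue symbionts in a hemocytometer. Make eight counts per batch with consistent timing. The brown count divided by the combined count estimates the fraction alive at dosing.

Verification: This behavior has had little independent testing and should not be assumed after long storage or with other fixatives. Isolate fresh clam symbionts, heat-kill a portion, and fix both portions, matching the aliquots' storage time if you can. Healthy cells should remain brown, killed cells should go blue, and an equal mixture should read about half. If the controls do not separate, report intactness only. Excluding dye does not prove that cells could divide or colonize larvae.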